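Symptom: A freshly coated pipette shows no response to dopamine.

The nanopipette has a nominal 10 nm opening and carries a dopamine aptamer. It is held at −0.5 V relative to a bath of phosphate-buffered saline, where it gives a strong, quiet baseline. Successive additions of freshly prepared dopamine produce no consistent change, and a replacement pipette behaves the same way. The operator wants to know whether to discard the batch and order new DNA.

Keep the batch until you have tested the polarity that passes less current. A working sensor can look dead at negative bias.

Dopamine compacts the aptamer layer. Crowding its fixed charge increases current magnitude at negative bias and decreases it at positive bias. Compaction is also believed to hinder ion movement, which decreases both. At your holding voltage these changes roughly cancel, while at the opposite voltage they add.

1. Sweep both polarities in clean buffer, with the inner electrode referenced to the bath. Calculate r = log10(|I(+V)|/|I(−V)|). Successful coating gives roughly −0.5. If the sign is reversed, check the wiring convention first.

2. Repeat the titration on an unused pipette, saving a full sweep at each concentration. Plot 100 × (|I| − |I0|)/|I0| near +0.5 V, where I0 is the buffer current. This is the main fix. Look for a decline reaching around 10%.

3. Include very dilute standards. The response can plateau well below the solution dissociation constant and need not fit an equilibrium binding curve.

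4. Confirm that r grows more negative while the large current changes little. A scrambled-sequence pipette should show no response.

5. If both branches are flat, check the opening. Its radius should be near the layer thickness, about 5 nm. A 20 nm diameter can eliminate the signal.

6. If the direction is unexpected, examine the tethered aptamer by molecular dynamics or on a quartz crystal microbalance, where rising frequency suggests contraction. Expanding aptamers raise the small current, and target charge cannot tell you which kind you have.

7. If a simulation predicts too little signal, make the layer charged and ion-permeable, and scale both properties with thickness h: charge density as ρ0·h0/h and diffusivity as D0·h/h0. Zero subscripts denote unbound values. The second rule is an assumption, so expect qualitative agreement.

Cancellation is not established for every setup. Compare polarities again after changing geometry, salt or surface charge.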